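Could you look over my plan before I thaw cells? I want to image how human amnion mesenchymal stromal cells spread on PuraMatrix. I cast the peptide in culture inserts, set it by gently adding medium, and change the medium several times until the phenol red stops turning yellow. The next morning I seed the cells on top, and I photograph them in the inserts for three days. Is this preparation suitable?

Yes, go ahead. Raising the pH early backfires when PuraMatrix is neutralized with NaOH before being mixed with cells to coat a beating heart. It clumps and more cells die, while sonicating the clumps gives a coat that will not stay on. Your gel assembles undisturbed where it will be used, and the cells arrive afterward, so washing out the acid is correct. Change the medium without touching the fragile surface, equilibrate overnight, confirm that the layer is intact, and seed gently.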